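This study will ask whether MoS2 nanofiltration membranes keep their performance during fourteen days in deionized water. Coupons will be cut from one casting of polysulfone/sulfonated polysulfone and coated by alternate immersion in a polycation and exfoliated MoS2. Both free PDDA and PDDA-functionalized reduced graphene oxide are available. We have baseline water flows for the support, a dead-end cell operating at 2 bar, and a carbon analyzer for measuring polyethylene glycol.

**Primary requirement.** Coupons in the main analysis will be partially dried at 60 °C for 10 minutes between their final rinse and storage. Keeping them continuously wet would protect the pores but could let the film peel, and we might mistake that loss for chemical aging. Complete drying is prohibited because it destroys support permeability.

**Fabrication.** Each layer will adsorb for 15 minutes from a 0.5 g/L bath at pH 7 and will then be rinsed. We will apply nine bilayers, staying below the onset of delamination at around twelve. The graphene polycation, matched in size to the MoS2, will be the primary material. Free PDDA will be secondary because it appears to permit more restacking and swelling in salt.

**Adhesion.** Dried coupons and never-dried controls will be immersed in separate dishes and photographed for brown floating fragments and exposed support. This check is necessary because existing support for the treatment is visual and limited to one support type and oven condition. If we adjust the treatment, we will adopt the mildest one that prevents detachment.

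**Permeability.** We will compute volume/(area × time × pressure), in L/m²/h/bar, for bare and coated coupons in both dried and undried states. We anticipate drying losses near 20 percent with the graphene polycation and near 40 percent with free PDDA. Only an absolute decline exceeding that of the bare support will be read as suggesting restacking.

**Storage outcome.** The main endpoint will be the change in steady-state polyethylene glycol rejection from day zero to day fourteen, with rejection defined as 1 − (permeate concentration/feed concentration). High flux will not count as evidence of an intact film.

**Interpretation.** Any coupon that fades or leaks will be examined for detachment before oxidation is considered. Conclusions will apply only to this support and storage period.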